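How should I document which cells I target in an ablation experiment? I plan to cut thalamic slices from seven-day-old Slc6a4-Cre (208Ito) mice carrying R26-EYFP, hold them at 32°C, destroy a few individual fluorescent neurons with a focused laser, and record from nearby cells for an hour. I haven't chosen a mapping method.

Using a label to define what gets removed can mislead when its meaning is carried between settings. NK1.1, for example, favours one T cell subset in one mouse strain and a different subset in another.

Your driver has such a problem when diphtheria toxin is given at birth to a receptor cross. Layer 6 is faintly labelled then, negative on day 7, and loses about half its Tbr1-positive neurons, probably directly. Those experiments need a dosing-age map and daily death staining.

That error requires killing to reach cells that your map doesn't show. You aim the laser at the very fluorescence you record, in the same session. Just take image stacks before and after, and mark each targeted neuron.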